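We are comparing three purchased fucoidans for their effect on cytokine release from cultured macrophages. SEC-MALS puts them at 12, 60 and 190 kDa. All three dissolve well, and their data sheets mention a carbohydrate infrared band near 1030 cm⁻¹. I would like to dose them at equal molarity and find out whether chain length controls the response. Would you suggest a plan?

Neither a plausible molecular weight nor a carbohydrate band shows that a powder contains fucoidan. Both can appear when none is detectable, so your apparent effect of chain length could be a difference between substances. Establish fucose and sulfate in all three lots, as received, before any cleanup or dosing.

1. Record full infrared spectra. Look for sulfate around 1210–1260 cm⁻¹ and treat its absence as a serious warning. Absorption near 1620 cm⁻¹ suggests uronic acids. Your 1030 cm⁻¹ band could come even from mannitol.

2. Heat 10 mg of each powder in 2 M trifluoroacetic acid for two hours at 120 °C. Dry, redissolve and filter, then run anion-exchange chromatography with pulsed amperometric detection. Include standards for fucose, glucose, mannitol and uronic acids, plus an unhydrolyzed aliquot to find free sugars. Express the amounts per gram of powder. Fucose should be a major constituent, while mannuronic and guluronic acids point to alginate.

3. Determine carbon and sulfur by combustion, turning to plasma emission spectrometry for trace sulfur. Estimate sulfates per residue as 2.25 × (%S/%C). This assumes six-carbon sugars and that all sulfur is bound sulfate. A value near zero means essentially no sulfation, but there is no validated pass mark, so run a verified fucoidan alongside if possible.

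4. Check that the three methods agree. Replace any lot without fucose or sulfate, as dialysis cannot restore them. Describe a lot dominated by something else as a mixture.

5. Calculate molarities only for confirmed lots. Report anything still untested as "sold as fucoidan, identity unverified," with its lot number and mass concentration.

You can outsource these tests, or skip them where independent composition data cover your exact lot. Passing does not promise a cytokine response. Evidence tying size and composition to activity is thin, and size fractions from one verified lot would test your idea more cleanly.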